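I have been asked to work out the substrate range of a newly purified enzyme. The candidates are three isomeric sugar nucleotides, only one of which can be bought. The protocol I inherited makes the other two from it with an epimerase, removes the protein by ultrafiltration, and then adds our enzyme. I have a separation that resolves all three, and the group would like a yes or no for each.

What would justify a yes? A smaller peak would do only if that isomer had no other way to disappear. Should any epimerase get through the filter, the isomers remain connected, and removing one will empty all three pools. I could write yes three times for a perfectly specific enzyme.

Could a trace really do that? Below saturation, the shortest half-life for this drain is 0.69/((kcat/Km) × [epimerase]). Supposing that 1% of a 1 µM solution passes, with a kcat/Km of 100,000 per molar per second, I get about 12 minutes. That is only an illustration. Leakage was inferred in one system, so I need to examine my own material.

First, I will spike the filtrate with the purchased isomer, leave out our enzyme, and see whether the spike epimerises over a full assay period. Without the spike I would be watching an equilibrium stay put, which proves nothing.

Second, if it is active, I will use a different removal method, make sure the sugars withstand it, and spike again. I can also return epimerase to one reaction on purpose, since peaks that fall faster are probably leaving indirectly.

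Third, I will count and identify products, sampling early. I expect one per real substrate. A lone product would make me suspicious, once I have excluded comigration and loss of the distinguishing stereocentre. So would a product that keeps growing after its supposed source runs out.

Fourth, I will offer the purchased isomer straight from the bottle. The others I will purify or, if they are too fragile, generate as a subset with a more selective epimerase.

Fifth, I will reconcile losses with products and cofactor turnover, using a blank without our enzyme to reveal breakdown to free nucleotide.

Each yes must rest on conversion that interconversion cannot explain. Failing that, my answer is "at least one", with no specificity constants.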